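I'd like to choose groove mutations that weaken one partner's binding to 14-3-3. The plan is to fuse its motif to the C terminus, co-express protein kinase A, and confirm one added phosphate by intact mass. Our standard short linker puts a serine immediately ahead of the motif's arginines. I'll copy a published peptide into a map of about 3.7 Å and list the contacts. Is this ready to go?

Best answer: Look at the step where a catalyst sees several susceptible groups, and ask whether your checks distinguish its possible products. Conditions chosen for one transformation often permit another, and isomers are easily mistaken for each other. Chemists meet this when heating amino ester derivatives with base to make sulfamides. They can get stereoisomers of identical mass, probably because base reversibly removes protons at the stereocentres.

Your isomers would carry phosphate on different serines. Neither intact mass nor a copied model separates them, so you might attribute linker contacts to the partner and mutate the wrong residues.

I'd change the plan first. The kinase can apparently phosphorylate a linker serine that has arginines after it, and that segment can lie backwards in the groove, with its phosphate about five residues earlier than intended. The evidence shows only that this is possible, but a linker without serine or threonine is cheap. If you keep yours, trace from the conserved C-terminal tryptophan, including neighbouring dimers, and count residues to the phosphate. Refine the feasible sites in both directions, groove by groove, before listing any contacts.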